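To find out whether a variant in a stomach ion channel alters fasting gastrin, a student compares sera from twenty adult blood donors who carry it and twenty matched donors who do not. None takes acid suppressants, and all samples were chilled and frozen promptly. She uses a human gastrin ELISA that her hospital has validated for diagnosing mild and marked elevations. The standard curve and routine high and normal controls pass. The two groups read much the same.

**1. When can similar gastrin readings conceal a real difference?**

This can happen when a kit is used in a species in which it has never been shown to detect an elevation. A human ELISA may miss high gastrin in mice despite a good standard curve. A null result there means little until sera from known high and normal mice have been told apart.

**2. Does that concern apply to this student?**

It does not. Her samples are human, and the kit is already validated for detecting mild as well as marked elevations in people. The routine controls show that this run worked, so she needs neither an extra validation group nor a second assay.

**3. How should she analyse and report the data?**

She should proceed as usual, calculating exp(mean ln carriers − mean ln non-carriers). She then finds the Welch 95% interval for the log difference and exponentiates its limits. If that interval spans one, she reports no detectable difference, with the limits showing which effect sizes remain compatible with her data.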